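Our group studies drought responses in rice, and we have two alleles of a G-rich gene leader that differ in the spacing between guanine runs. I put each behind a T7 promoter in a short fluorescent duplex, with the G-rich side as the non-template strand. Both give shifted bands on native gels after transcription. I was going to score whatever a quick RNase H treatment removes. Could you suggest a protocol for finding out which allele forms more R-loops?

Compare the alleles in undigested lanes. Their displaced strands may form G-quadruplexes, and the more closely spaced runs may give an R-loop that better withstands RNase H. That allele could look poorer simply because less of its product disappears.

Begin by establishing which bands count. Look for a faster R-loop holding a DNA quadruplex and a slower one holding a DNA:RNA quadruplex. For each allele, prepare untranscribed DNA, a normal reaction and two reactions without GTP. The one given 1 mM ITP plus 4 mM GMP should lack both bands. The one given 7-deaza-GTP plus GMP should lack only the slower.

Next, fold each DNA in 100 mM KCl and 40% PEG-200, cooling from 95 °C at 1 °C per minute. This marks quadruplex without RNA, just above duplex. Transcribing it should produce mostly the faster R-loop. Without further evidence, exclude bands that match the untranscribed marker or remain with ITP.

To assess resistance, halt a 20 µL reaction with about 1 µM competitor promoter DNA and incubate with 2.5 U RNase H for 5 minutes at 25 °C.

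Quench everything, unheated, in about 10 mM EDTA and 0.08% SDS to release polymerase. Separate on 10% native polyacrylamide at 4 °C for about an hour, and scan by direct dye excitation.

From the undigested lane, calculate R-loop % = 100 × (faster band + slower band) / total DNA signal. Give both components and the transcription time. Report resistance separately, dividing the faster band's lane fraction after treatment by that before.

The evidence comes mostly from thymine loops on short T7 templates, and results vary among labs and enzymes, so your rice sequences may differ. Follow digestion over time at 25 and 37 °C beside the marker. These band assignments are indirect, and inosine also disrupts RNA-containing quadruplexes, so resolve any disagreement by looking for labelled RNA in the surviving band.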